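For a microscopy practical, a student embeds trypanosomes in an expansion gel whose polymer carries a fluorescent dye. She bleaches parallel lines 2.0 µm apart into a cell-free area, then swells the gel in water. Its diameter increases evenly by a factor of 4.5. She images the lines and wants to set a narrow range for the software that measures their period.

The lines are marked in the polymer itself.

**When can the gel factor mispredict a period?** It can do so for biological structures, such as the trypanosome microtubule corset, which may expand differently from the gel and need a broad search first.

**Does that apply to these lines?** It does not, because the pattern and the diameter reflect the swelling of the same material.

**What range should she use?** She should multiply 2.0 µm by 4.5, centre a narrow window on 9.0 µm with room for measurement error, and proceed.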